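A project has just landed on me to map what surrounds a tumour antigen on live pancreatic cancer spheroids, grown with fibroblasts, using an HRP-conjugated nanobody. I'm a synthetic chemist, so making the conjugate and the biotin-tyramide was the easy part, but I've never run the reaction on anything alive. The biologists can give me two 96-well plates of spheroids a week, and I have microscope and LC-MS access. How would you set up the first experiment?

Make the first experiment an imaging pilot on one plate, because your main unknowns are whether the conjugate and labelling reach beyond the outer cells, and whether biotin stays near the antigen. Excess radicals can label matrix micrometres away, and your fibroblasts make matrix, though the effect in spheroids is uncertain.

Pool about eight spheroids per condition in low-binding tubes, using wide-bore tips and letting them settle between washes.

- Bind the conjugate at 10, 30 and 100 nM in HBSS with 1% BSA for an hour at 4 °C to limit internalisation. Keep azide out, as it inhibits HRP.
- Wash three times for ten minutes, finishing without BSA, which consumes radicals.
- Add 100 µM biotin-tyramide for ten minutes in the cold, then freshly diluted peroxide to 1 mM for one minute. At 30 nM conjugate, also try 40, 20 and 10 µM, and a 15-second reaction at 100 µM.
- Quench and wash three times with fresh 10 mM ascorbate, 5 mM Trolox and 10 mM azide.
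- At 30 nM, include controls with no peroxide and with a hundredfold excess of free nanobody, plus one without conjugate.

Fix, cryosection and stain with fluorescent streptavidin, fibroblast and matrix markers and a noncompeting antibody to the antigen. Success is biotin outlining antigen-positive cells, sparing distant matrix and disappearing with competition. Clean controls alone cannot prove proximity, since distant labelling also needs bound HRP. If distant matrix labels, use less tyramide or a shorter reaction. If only the rim labels, bind for longer or use smaller spheroids. If you see intracellular labelling, make the membrane-impermeant biotin-XX-tyramide.

Use the second plate for a protein assay and streptavidin blot to size the LC-MS experiment, and recheck the titration by imaging when you scale up. Expect to need at least a plate per replicate, so freeze labelled pellets weekly, alongside an irrelevant nanobody-HRP control.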